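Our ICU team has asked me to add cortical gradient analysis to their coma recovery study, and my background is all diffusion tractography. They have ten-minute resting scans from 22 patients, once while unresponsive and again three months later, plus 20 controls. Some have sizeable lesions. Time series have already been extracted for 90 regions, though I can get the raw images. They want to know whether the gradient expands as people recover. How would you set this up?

I'd make the primary test the within-patient change in the range of the sensory-to-association gradient, with controls showing whether that change is towards normal. Pilot on the 90 regions, but get the raw images, because that parcellation is coarse and the averages may include lesioned tissue.

Draw lesion masks at both visits, use them during registration in fMRIPrep, and extract 200 or 400 Schaefer parcels from intact voxels. Regress out motion, white matter and CSF signals, filter at about 0.01 to 0.1 Hz, and censor frames above 0.3 to 0.5 mm displacement. Aim for at least five clean minutes, matched across visits. Drop parcels that are more than half lesioned at either visit from both, and recompute the controls with those same parcels removed, since missing nodes alone can alter range.

BrainSpace takes a connectivity matrix much like your structural ones. Start with Pearson correlations, keep the top 10% per row, and use cosine affinity and diffusion embedding with alpha 0.5 and ten components. If any affinity graph is disconnected, raise the density for all scans. Procrustes-align each scan to a control template, without rescaling. Inspect the maps and their fit to the template, because components can swap order and a few outlying parcels can dominate the range.

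Set the kernel explicitly, since the usual normalised angle at 10% density can miss range changes with coarse parcels. Cosine may not be best for human data or finer atlases, so fix your primary settings in advance, then run and report both kernels at 10, 50 and 90% density (sparsity 0.9, 0.5 and 0.1), checking that the direction of change agrees.

Fit a mixed model of range on visit and mean motion, with a random intercept per patient, and check it using the standard deviation of the scores. To link expansion to recovery, relate it to change in Coma Recovery Scale-Revised scores. With 22 pairs, you have about 80% power for a standardised paired effect a little above 0.6, so treat that correlation as exploratory. Repeat without the largest lesions, and with and without global signal regression. If individual gradients are unstable, fall back on within- and between-network connectivity.

Before anything else, ask for the sedation records. Anaesthetics can compress the gradient, so if patients were sedated only at the first scan, coming off the drugs could look just like recovery.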